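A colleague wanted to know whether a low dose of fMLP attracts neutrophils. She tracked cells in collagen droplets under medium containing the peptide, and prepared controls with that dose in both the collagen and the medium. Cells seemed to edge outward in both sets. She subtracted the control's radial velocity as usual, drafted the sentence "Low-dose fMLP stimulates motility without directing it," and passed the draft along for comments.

The conclusion does not follow, because the control may itself contain a gradient. Collagen could adsorb fMLP, lowering its free concentration inside the droplet and drawing cells outward. Subtracting that movement would then discard real chemotaxis. At a low dose the response may be small enough for much of it to vanish, so even a null difference leaves attraction possible.

She should repeat the assay with two more conditions per donor: no peptide anywhere, and peptide in the collagen alone. Using one time window and frame interval, she should calculate v as the mean change in distance from the center per minute. Her chemotaxis estimate becomes v(test) − v(no peptide), with a confidence interval across donors. Peptide-free v should be near zero, and collagen-only v should be negative if direction follows fMLP.

Her original control still measures chemokinesis, as its mean speed minus the peptide-free speed. Its drift belongs in the paper as a separate result. She should leave the cause open, since such drift is sparsely documented and adsorption has not been tested.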